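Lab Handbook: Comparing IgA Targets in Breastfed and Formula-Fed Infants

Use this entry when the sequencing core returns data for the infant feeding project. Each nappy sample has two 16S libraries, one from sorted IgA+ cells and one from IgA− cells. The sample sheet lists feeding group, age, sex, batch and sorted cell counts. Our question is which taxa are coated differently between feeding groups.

1. **Save rel_depth = log2(IgA+ reads / IgA− reads) before rarefying.** This matters most, because the original imbalance can affect scores even once totals are equal.
2. Plot it against feeding group, batch and cell counts, since it may track processing or real coating. Barely overlapping groups need resequencing because regression cannot untangle them.
3. Rarefy, and drop taxa missing from at least 75% of any batch's samples, as dropouts distort scores.
4. Quantify coating as −(log pos − log neg) / (log pos + log neg), using each fraction's proportions plus a pseudocount to handle zeros.
5. Run Euclidean PERMANOVA with rel_depth and batch, then test feeding after both, permuting within batches. The depth effect is poorly characterised, so we check it every time.
6. **Fit score ~ feeding + rel_depth + batch + age + sex** per taxon, with false discovery control, so imbalance is not credited to diet.
7. Bootstrap hits, because scores are non-normal, and check agreement across batches.
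8. Report fits with and without rel_depth. Hits that disappear on adjustment are doubtful.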